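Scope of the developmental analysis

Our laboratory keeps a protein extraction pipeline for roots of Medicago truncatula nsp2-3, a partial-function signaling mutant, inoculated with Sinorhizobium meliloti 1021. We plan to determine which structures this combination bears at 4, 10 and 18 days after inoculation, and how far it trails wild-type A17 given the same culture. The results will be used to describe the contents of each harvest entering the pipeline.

Design rationale. We will use 1021 alone. A second bacterium is needed when the goal is to say which stage a weak mutation impairs, because nsp2-3 starts nodulating late with 1021 but has no visible early lag with S. medicae WSM419. Our goal is to describe harvests of nsp2-3 with 1021. Whatever causes the lag, it is a real property of that material, and plants given another strain would not alter the description.

Procedure.

1. We will raise mutant and A17 seedlings together under low nitrogen, assigning plants to harvest dates in advance.
2. At five days old, all seedlings will receive 1021 at an optical density of 0.1 at 600 nm.
3. On days 4 and 10, we will examine roots microscopically, record the most advanced stage, and count primordia (the precursors of nodules) separately from nodules.
4. On day 18, we will repeat the counts and note nodule size and color.
5. For each date, we will summarize counts per plant and the share of plants at each stage, then calculate the difference between genotypes. Plants with no structures will stay in the analysis as zeros.

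Interpretation. With 1021, nsp2-3 has no visible primordia at day 4 and only primordia at day 10, when A17 carries young nodules. Undeveloped nodules are present by day 18. An absence of nodules at the middle harvest will therefore be read together with the final harvest, which distinguishes late formation from none. Because equal age does not mean equal stage in these two genotypes, every sample record will state both.

Reporting. The output will be one table, headed with the plant lines and the bacterial strain, listing the structures in each harvest. We will proceed with two genotypes, three dates and the one inoculum.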